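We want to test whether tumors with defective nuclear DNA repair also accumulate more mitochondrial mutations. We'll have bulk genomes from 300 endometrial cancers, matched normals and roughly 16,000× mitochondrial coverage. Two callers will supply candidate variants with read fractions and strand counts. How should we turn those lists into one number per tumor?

You'll be picking a few exceptions out of an enormous ordinary background. Wherever that is done, a small proportion of false alarms can make up a large proportion of the finds. Single-nucleus genotyping, for instance, can label far too many cells mutant despite good read support, possibly through amplification and barcode errors.

Your unmutated positions correspond to those normal cells. Your depth will make faint candidates look convincing, and accepting them all could inflate the counts, or lead you to blame faulty repair for a technical pattern.

Even with two callers, a normal and both strands, mitochondrial calls at 1–5% can include systematic artifacts, visible as surplus T>G. So count variants above 5% in tumor and below 1% in normal, requiring both callers and two reads per strand, and excluding positions 513–525 and 3105–3109. Compare that set's substitution spectrum with those at 1–2%, 2–3% and 3–5%. Go lower only if each added bin matches, and otherwise report your number as the burden above 5%.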